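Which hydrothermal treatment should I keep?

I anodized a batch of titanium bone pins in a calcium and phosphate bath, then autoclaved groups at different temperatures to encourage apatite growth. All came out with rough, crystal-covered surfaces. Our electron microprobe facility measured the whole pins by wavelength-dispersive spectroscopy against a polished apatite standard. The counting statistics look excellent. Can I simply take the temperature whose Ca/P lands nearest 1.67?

I would section them first. Your spectrometer separates X-ray peaks better than EDS does, but its quantification still assumes a flat sample that is homogeneous within the excited volume. Your standard meets that condition, whereas rough, layered coatings do not. With EDS, intact surfaces can come out as much as 0.5 higher in Ca/P than sections. Your offset may differ, and it can change with temperature as the coating changes, which is enough to scramble the order.

Cut pins crosswise from every group, set them in conductive resin and polish, checking that the rim survives. Make at least three radial traverses per group at 12 kV, with a low current to limit beam damage. Find the surface where calcium and phosphorus drop into the resin, then retain the outermost 2 µm, or less if you would enter the titania-rich zone. Skip voids. Each traverse's ratio is its average calcium atomic percent over its average phosphorus atomic percent.

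Choose using the group means and spreads, and confirm with diffraction, as this approach is only lightly validated. Report your original readings too, because polishing can leach soluble calcium.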